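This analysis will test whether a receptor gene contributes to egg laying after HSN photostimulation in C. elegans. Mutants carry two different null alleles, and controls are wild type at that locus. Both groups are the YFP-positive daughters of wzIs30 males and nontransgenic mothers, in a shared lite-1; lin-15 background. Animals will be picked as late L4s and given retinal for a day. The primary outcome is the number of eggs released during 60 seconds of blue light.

The mothers lack the transgene, so every scored animal has exactly one copy of wzIs30. Abnormal HSN development is a concern when this insertion is homozygous, because a mutant may suffer more damage than its control and appear to signal poorly. None of these daughters can be homozygous, and no redesign or adjustment is needed. We will compare egg counts directly between genotypes, giving the difference in means with its confidence interval. Latency, nonresponder fractions and the routine YFP inspection of HSNs in both groups will accompany that estimate.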